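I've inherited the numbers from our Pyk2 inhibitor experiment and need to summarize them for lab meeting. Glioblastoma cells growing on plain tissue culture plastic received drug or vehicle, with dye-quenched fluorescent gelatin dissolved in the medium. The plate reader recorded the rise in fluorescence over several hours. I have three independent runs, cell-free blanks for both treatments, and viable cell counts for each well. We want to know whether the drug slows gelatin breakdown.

Could anything besides cleavage be read as breakdown here? With a fluorescent film on glass, interfering with Pyk2 might make cells tug the film apart, leaving holes that pass for digestion. Our gelatin is dissolved, though, and it brightens when cleavage relieves quenching. There is no film to tear, so the usual rate analysis applies.

I'll subtract the matching blank at each time point, using the drug-containing blank for treated wells. Then I'll plot the curves, choose one interval over which both groups rise linearly without saturating the detector, and fit a slope for each well. Dividing that slope by the viable cell count gives activity per cell, so a drug that merely reduces cell number won't look like an inhibitor.

After averaging replicate wells, I'll calculate the drug-to-vehicle ratio within each run. My slide will show all three ratios, with runs as the independent replicates. If they fall consistently below one, I'll report that treated cultures break down soluble gelatin more slowly per cell.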